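To remove a fly larva's salivary glands, geneticists switch on a lethal gene with a supposedly gland-specific driver. With several drivers, all the larvae die, probably because vital tissues are hit too.

Mouse researchers have a comparable tool, Aldh1l1-CreERT2, for deleting genes in the brain's astrocytes. It also reaches Schwann cells around tongue nerves. In both cases, a name records where people looked and can hide activity elsewhere.

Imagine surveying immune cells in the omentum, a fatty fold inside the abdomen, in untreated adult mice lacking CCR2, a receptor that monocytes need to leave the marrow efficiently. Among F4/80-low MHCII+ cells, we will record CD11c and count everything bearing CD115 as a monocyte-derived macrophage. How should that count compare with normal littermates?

Once more, a single tag is being trusted in fresh territory, where bystanders may wear it. CD115 is the driver's counterpart, and dendritic cells are the potential bystanders. Expect a fall, but perhaps a misleadingly small one, suggesting that many macrophages manage without CCR2.

For the omentum this is only a suspicion. In the surrounding peritoneal fluid, however, cells carrying both CD115 and CD11c are a mix of macrophages and apparent dendritic cells. The markers CD64 and CD206 cannot sort this out, but the internal protein RELMα can. So fix and permeabilise the omental cells, stain for it, and provisionally count positive members of that subset as macrophages and negative members as dendritic cells. If that division holds here, losing CCR2 should chiefly deplete the positives.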